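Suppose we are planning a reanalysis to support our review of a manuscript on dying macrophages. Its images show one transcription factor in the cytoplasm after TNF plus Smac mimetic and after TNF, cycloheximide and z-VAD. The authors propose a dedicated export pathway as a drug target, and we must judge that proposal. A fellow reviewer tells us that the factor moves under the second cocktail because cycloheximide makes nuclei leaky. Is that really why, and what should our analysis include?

Working position. Leakage is only a possible explanation. This cocktail can move two related nuclear receptors in fibroblasts, but whether they escape nonspecifically or undergo regulated export is unsettled. Since release can be selective in one death setting and shared in another, images of this factor alone cannot support a dedicated pathway.

Data to request. The priority is a nuclear paralog imaged under vehicle and both cocktails, using the same macrophages, labeling and time points before rupture. We also need resting distributions for both proteins, as some nuclear receptors are already partly cytoplasmic in macrophages.

Decision rules. Movement of the factor alone counts as selective relative to the paralog. Movement of both calls for an inert nuclear reporter, whose escape would favor leakage or failed transport and whose retention would favor shared regulation. Without a comparator, the paper should report localization with selectivity untested.

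Drug target claim. A protein released without selectivity can still contribute to death. We will therefore request depletion under each cocktail, followed by rescue with a cytoplasmic mutant.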